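A measurement that cannot resolve a group will credit the whole group's contents to one individual.

In surveys of fish schools, spotters probably log a loose patch as several sightings when it is near and as one when it is far away. Distant sightings become fewer and larger, and an analyst who corrects for the apparently missing fish overestimates the stock.

At hyperexcitable fly synapses, a spontaneous electrical blip is taken as the response to one vesicle of transmitter. The blips are oversized, probably because several vesicles empty together, so using them as a yardstick undercounts the vesicles released by a stimulus. In both cases, one record need not mean one unit.

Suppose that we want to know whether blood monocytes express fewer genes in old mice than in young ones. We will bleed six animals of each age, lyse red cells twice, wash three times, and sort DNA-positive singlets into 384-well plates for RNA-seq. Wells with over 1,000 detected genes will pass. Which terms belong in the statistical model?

Here each well is treated as one cell, and anything unresolved beside that cell will be added to its account. The gate certifies a nucleus, but red cells and their RNA-rich precursors, reticulocytes, are small and have none. They can probably ride along like extra schools within a sighting. Their globin RNA consumes reads while the monocyte carries the well through quality control, so heavier carryover in old mice could mimic a loss of genes.

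The model therefore needs a globin term alongside age, animal and plate. Despite this preparation, roughly 40% of passing wells can contain globin, some heavily, though the evidence is limited. Score each well by averaging log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Cut the histogram at its valleys and enter the tiers as a categorical covariate, or use the continuous score if there are no valleys. Keep clear monocytes with adequate non-globin depth, tabulate tiers by animal, plate and age, and check that any age effect persists in globin-free wells.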